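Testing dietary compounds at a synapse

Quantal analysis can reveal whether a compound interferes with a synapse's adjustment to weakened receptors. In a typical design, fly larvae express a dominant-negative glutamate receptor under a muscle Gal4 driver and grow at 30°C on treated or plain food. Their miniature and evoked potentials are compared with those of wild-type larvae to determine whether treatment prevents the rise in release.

A quick reading would blame the compound for any missing compensation, yet receptor-impaired junctions can fail to compensate at 30°C on plain food. It would also credit the receptor construct with the whole fall in quantal size, although the driver alone can remove about a third and lift quantal content by half.

Rear wild type, driver heterozygotes and receptor-expressing larvae together on each food. Obtain quantal content by dividing each junction's mean evoked potential by its mean miniature potential. Compare driver with wild type, then express the experimental quantal size and content as ratios, m and q, to the driver on the same food. Compensation is complete when q ≈ 1/m, and nothing has been added when q ≤ 1. Do not require a difference from both controls, because blocked compensation can leave quantal content at the wild-type level.

Repeat at 25°C, confirming that minis are still reduced and that untreated larvae compensate. Only then can failure be attributed to treatment. These effect sizes and temperatures rest on narrow evidence, so calibrate them using untreated larvae.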